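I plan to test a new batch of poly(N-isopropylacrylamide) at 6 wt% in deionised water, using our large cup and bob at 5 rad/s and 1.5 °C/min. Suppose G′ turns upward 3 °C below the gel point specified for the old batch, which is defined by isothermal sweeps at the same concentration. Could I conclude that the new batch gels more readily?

You would be comparing a temperature read on the move with one read at rest. During heating, a sensor and its sample needn't keep pace, and whichever is slower sets the sign of the error. If your sensor trails the solution, an identical batch would seem to change early, and you might reject it.

Fast cup-and-bob ramps can read low, plausibly for this reason. Not every lab finds that, so test fresh portions at several rates from 0.2 to 2 °C/min and take the onset where slowing makes no further difference. Even then, the upturn can mark a pre-gel state, ahead of clouding and roughly 1–3 °C below gelation. Before claiming a batch difference, use isothermal sweeps to find where tan δ is independent of frequency, and compare that with the specification.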